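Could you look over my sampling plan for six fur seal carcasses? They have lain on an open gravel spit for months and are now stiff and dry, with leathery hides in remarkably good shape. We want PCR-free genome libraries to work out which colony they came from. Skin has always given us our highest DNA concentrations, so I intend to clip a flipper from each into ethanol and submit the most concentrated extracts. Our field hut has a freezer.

Cut deep back muscle from every dried seal, bag it, and freeze it at −20 °C without ethanol. A hide can look sound and give plenty of clean DNA that is broken into short pieces, probably by sun and weather. Muscle is sheltered, and drying slows its decay. Choosing by concentration would miss this, because concentration says almost nothing about fragment length.

1. Take enough muscle for several extractions. Yields can be barely detectable and differ between replicates. Processing extra tissue should compensate, though that remedy is untested.
2. Keep your flipper clips as a second source, in 96% ethanol, which tends to suit badly weathered skin better than freezing does.
3. Record each carcass as just dead (1), fresh (2), moderately decomposed (3), in advanced decomposition (4), or mummified (5). Yours sound like stage 5. For any at stages 1–3, frozen or ethanol-preserved skin should serve. At stage 4, collect both tissues, put the skin in ethanol, and plan libraries for degraded DNA. Use blubber only as a fallback.
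4. Digest muscle for about 1.5 hours and skin overnight, then extract.
5. Measure integrity by automated electrophoresis or on an agarose gel. Check integrity, quantity, and purity separately against your provider's requirements.
6. Do not discard extracts below about 20 ng/µL for poor absorbance ratios alone, since those ratios are unreliable in dilute samples.
7. Sequence shallowly first to confirm how much of the DNA is seal, because long fragments could be microbial.

This advice rests on limited evidence about DNA quality in dolphins, and laboratories have had mixed results. It does not guarantee sequencing success, and the benefit of cutting deeper within the muscle is unproven. Run skin and muscle from your first few seals side by side before committing the rest, and do not count on DNA long enough for PacBio.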